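A label adds bulk, charge and surface to a molecule, and so can alter what that molecule does, even when the usual signs of quality are reassuring.

Two small secreted proteins from related fungi may be interchangeable until both receive the same tag. One then keeps working while the other fails, despite arriving in the right compartment. Why they differ is unknown.

Phosphorylated peptides are collected on iron-bearing resin. Once labelled for mass spectrometry, they can wash through under conditions that retain unlabelled ones. What remains is still pure, which conceals the loss. These cases share a pattern, if not a mechanism: the check passes while the labelled molecule misbehaves.

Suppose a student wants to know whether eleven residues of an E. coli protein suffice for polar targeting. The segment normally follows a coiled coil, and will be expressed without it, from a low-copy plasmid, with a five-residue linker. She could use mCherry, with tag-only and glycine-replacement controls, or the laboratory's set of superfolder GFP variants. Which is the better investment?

Her label would far outweigh its carrier, so even a faint interaction of its own could decide the outcome. Correct polar position, like the fungal protein's correct compartment, would not prove native behaviour. However, those labels took something away, whereas mCherry appears to add weak self-association in bacteria. It could hold two feeble binders together, hiding their need for the coiled coil. Both controls would stay diffuse, since neither has a working segment.

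Because nominally monomeric mCherry can apparently substitute for a dimerization domain, she should take the GFPs and vary association deliberately. She needs a monomer, with lysine or arginine at 206, and two dimerizers, alanine 206 and N149Y. Keeping linker, tagged end and protein level alike, she should score about 100 cells in each of three cultures, including free tags. A localizing monomeric fusion needs no added dimerizer. If only the dimerizing fusions form foci, the segment is sufficient when dimerized.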